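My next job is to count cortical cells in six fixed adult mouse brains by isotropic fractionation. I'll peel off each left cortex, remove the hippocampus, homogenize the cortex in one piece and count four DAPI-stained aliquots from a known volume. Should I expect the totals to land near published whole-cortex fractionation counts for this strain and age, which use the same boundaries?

I'm inferring an absolute number from whatever reaches a suspension, so the route there matters. Breaking a specimen into many separately handled bits can let small losses accumulate. That is probably why cortex that is sectioned and microdissected first can sum to 25-30% below intact tissue, and needs calibrating against the uncut opposite side.

But my cortex goes into the homogenizer whole, with no sections to trim or fragments to ferry. It is the very preparation used as the reference for that calibration. I expect totals near the published ones, within ordinary animal and counting variation. I'll multiply concentration by suspension volume and report that, with no correction factor.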